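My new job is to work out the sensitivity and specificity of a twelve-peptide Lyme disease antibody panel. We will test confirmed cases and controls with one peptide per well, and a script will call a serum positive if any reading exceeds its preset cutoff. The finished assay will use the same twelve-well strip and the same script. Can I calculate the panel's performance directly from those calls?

I would hesitate if we were condensing these peptides into one well at a fixed, saturating total. That tends to pull signal below the best individual peptide and lose positives, though labs' experiences vary and I would need a side-by-side check. But our peptides never share a well, so these readings represent the finished assay.

Sensitivity is the fraction of cases with any positive well, and specificity is the fraction of controls with all twelve negative. I will calculate both straight from the script's calls.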